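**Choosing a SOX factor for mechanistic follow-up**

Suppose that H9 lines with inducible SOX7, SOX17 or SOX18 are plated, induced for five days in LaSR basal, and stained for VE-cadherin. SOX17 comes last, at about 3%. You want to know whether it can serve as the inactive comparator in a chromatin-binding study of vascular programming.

**Likely problem:** The protocol may be masking activity. Under these conditions, day 2 replating brings SOX17 to almost half positive. Base medium can also shift a factor's conversion severalfold.

**Action:** SOX7 and SOX18 need not respond alike, so retest all three in LaSR basal, mTeSR and plain DMEM/F12, both undisturbed and replated on day 2. Include uninduced controls, and match growth factors and maintenance medium. Take cell counts and separate VE-cadherin, CD34 and CD31 readings on day 5. Design the chromatin comparison around those results.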